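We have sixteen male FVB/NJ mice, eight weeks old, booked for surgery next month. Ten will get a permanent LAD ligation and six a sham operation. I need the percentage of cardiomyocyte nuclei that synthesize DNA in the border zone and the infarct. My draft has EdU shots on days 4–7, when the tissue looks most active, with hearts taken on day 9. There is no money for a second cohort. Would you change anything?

Move the shots to days 12–15, giving 200 µg intraperitoneally each day, and take the hearts on day 17. The activity you see in week one is mostly inflammatory and interstitial. Cardiomyocytes reach their maximum later, when EdU from your proposed doses would be gone. Your draft would probably undershoot that maximum by tenfold or more and could look like no response.

Cut five sections at 500 µm intervals from the ligature. Mark cardiomyocyte nuclei with a Tnnt2 intronic RNAscope probe before developing the EdU, since cytoplasmic stains let neighboring nuclei pass as muscle.

Positives will still be scarce, at around one in 200 cardiomyocyte nuclei in the border and one in 50 among survivors within the infarct. For 20% relative counting error, score about 5,500 and 1,300 nuclei respectively, and calculate each zone's percentage per mouse. Shams should be nearly blank.

The peak dates are approximate because supporting data are sparse, so test neighboring windows if funds ever allow. Describe your result as DNA synthesis, since EdU cannot establish division.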